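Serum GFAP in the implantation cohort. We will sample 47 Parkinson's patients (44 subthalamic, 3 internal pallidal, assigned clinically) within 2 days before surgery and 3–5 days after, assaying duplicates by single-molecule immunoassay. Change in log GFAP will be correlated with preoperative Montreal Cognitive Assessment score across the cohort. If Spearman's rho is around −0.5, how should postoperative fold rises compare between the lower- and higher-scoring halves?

Let's start with what we are comparing. Each patient's change in log GFAP is the log of their fold rise, so stable multiplicative differences between people cancel. What else might differ between low and high scorers?

Surgical target might, since clinicians often favour the pallidum when cognition is poor, and a different trajectory could release more GFAP. But we have only three pallidal patients. Even if they had the three lowest scores and the three largest rises, with no relationship among the other 44, we would expect a rho of roughly −0.18. That extreme case falls well short of −0.5, and a subthalamic-only analysis should look much the same.

Baseline does not necessarily cancel either. Older, more impaired patients tend to start with higher GFAP, but adding the same amount to a higher baseline gives a smaller fold rise, which works against our correlation. Sampling day also matters, because GFAP is probably falling by days 3–5. To create the association, though, low scorers would have to be sampled consistently earlier, and nothing here suggests that.

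So we should expect larger fold rises in the lower-scoring half, with considerable overlap between individuals. For roughly normal data, this rho puts the halves about 0.8 standard deviations apart in log change. If that standard deviation were 0.5 to 0.8 natural-log units, the lower half's geometric mean fold rise would be roughly 1.5 to 2 times the upper half's. Rho supplies the direction, while the actual ratio depends on the spread we observe.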